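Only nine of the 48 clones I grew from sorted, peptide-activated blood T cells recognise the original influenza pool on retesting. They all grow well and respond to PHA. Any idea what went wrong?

Most likely the sort included bystander cells. Influenza-specific cells are rare, so even modest background activation can make up much of the sorted gate, and those cells clone perfectly well. PHA only shows that they can respond to something. Nine of 48 is a usable yield, so freeze those now.

Check your sort files first. If the unstimulated control had 0.08% in the gate and the peptide sample had 0.1%, you'd expect only one clone in five to be specific. A clean control doesn't rule out bystanders, though, because during long stimulations IFN-γ from true responders can activate MAIT and γδ cells. To see whether you cloned any, stain your negatives for TCRγδ and with MR1/5-OP-RU tetramer, which identifies MAIT cells.

Next time, rest thawed cells overnight, use human AB serum, and stimulate for 18 to 24 hours at about 1 µg/ml per peptide. Gate CD3+ cells and exclude dead cells, doublets, monocytes, B cells, γδ cells and MAIT cells (Vα7.2+CD161-high), then sort bright double positives, such as CD137 with OX40 for CD4 cells or with CD69 for CD8 cells. Aim for at least five to ten times background, and use index sorting to learn where the good clones sat.

If the sort looked clean and the clones are conventional T cells, suspect the retest. Clones respond poorly soon after expansion, and CD4 clones in particular need suitable presenting cells. Retest a dozen negatives alongside two positives, 12 to 14 days after their last stimulation and after a night without IL-2. Use autologous B cells or labelled PBMCs with 1 to 5 µg/ml peptide and a DMSO control.

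Your readout could also be missing them, especially if you sorted on activation markers but screened only for IFN-γ. Add CD137 or TNF to that retest, and stain for CD4 and CD8. Failures confined to CD4 clones would point towards class II presentation.

If they stay negative and you need more clones, expand PBMCs with peptide for 10 to 14 days, adding low-dose IL-2 from day three, then restimulate and sort. This improves the hit rate but favours good proliferators. Tetramer sorting is cleaner if you know the HLA type and epitope.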